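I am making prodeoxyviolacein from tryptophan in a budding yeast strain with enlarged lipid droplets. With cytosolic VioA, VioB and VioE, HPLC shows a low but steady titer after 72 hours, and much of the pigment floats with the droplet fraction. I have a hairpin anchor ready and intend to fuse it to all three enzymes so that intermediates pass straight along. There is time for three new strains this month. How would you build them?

I would give each strain just one anchored enzyme. Droplet surface seems to be limited, and fusions that help separately can together yield less than half as much as the better one. A disappointing triple would also leave you unable to tell crowding from a damaged enzyme.

VioE comes first because its substrate has the strongest preference for oil. Spend two strains on it, one facing inward and one facing the cytosol. Make those anchors by deleting one hairpin arm while retaining the proline-containing, positively charged hinge. Spend the third on VioA facing the cytosol, where it can reach tryptophan. VioB can wait, as anchoring it is liable to lower titer.

Image the fusions, then treat gentle lysates with proteinase K and blot. Outward cargo should disappear, and inward cargo should survive.

If both enzymes improve on the parent, combine them next month. Labs disagree about whether sharing droplets hurts yield, so run the double beside your best single and keep it only if it wins. Weaker bands in the double would suggest competition.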